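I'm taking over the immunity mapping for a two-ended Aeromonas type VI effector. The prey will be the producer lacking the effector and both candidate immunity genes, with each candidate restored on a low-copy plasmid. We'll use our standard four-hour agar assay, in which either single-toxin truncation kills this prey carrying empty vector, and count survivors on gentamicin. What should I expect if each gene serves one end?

This relies on a single recipient to reveal two kinds of protection, and protection is invisible wherever there is no injury to prevent. Aeromonas can, for unknown reasons, withstand one of its own delivered domains without the matching immunity gene. A whole pair then goes unseen until a second species is tested.

That requires kin to be insensitive to at least one end, however, and ours die from each under these very conditions. Both genes have something to rescue.

I therefore expect each truncation to be blocked by a different candidate, and full protection from the whole effector to need both. I'll run the ordinary self-competition with vector, each gene and both genes, and assign the pairs from log-transformed survivor counts.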